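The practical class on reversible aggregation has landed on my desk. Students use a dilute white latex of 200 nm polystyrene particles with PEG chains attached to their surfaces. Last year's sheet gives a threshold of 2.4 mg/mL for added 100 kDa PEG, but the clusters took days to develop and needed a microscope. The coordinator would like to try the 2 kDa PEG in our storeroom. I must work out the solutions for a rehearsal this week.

The amount of polymer is the main thing to get right. On coated latex like this, short PEG needs something like 40–50 times the mass concentration of 100 kDa PEG. My first estimate is therefore 96–120 mg/mL, and it needs no further conversion for chain length. If I trusted the hard-sphere formula, I would barely double last year's dose, and the class would probably watch nothing happen.

Equal volumes of latex and 200 mg/mL stock could miss the threshold altogether. I will dissolve 15 g of PEG and make it up to 50 mL, giving 300 mg/mL. With the latex held at the class concentration, I will rehearse at 0, 40, 60, 80, 100, 125 and 150 mg/mL, near 20 °C.

Above onset, the latex should separate and settle quickly, which suits a lesson. Diluting it below onset should reverse the change.

Little evidence stands behind the factor, and our coating may differ. I will print a dose only after narrowing down the transition myself, going beyond 150 mg/mL if necessary.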